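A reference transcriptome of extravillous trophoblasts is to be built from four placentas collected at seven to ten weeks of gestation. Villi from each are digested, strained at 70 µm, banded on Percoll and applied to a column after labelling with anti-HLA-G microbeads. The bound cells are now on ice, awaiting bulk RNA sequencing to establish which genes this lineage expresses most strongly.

Most workers would lyse the whole bound fraction at once. However, it can also contain weakly HLA-G-positive pieces of syncytiotrophoblast, which survive straining and Percoll. Because each piece is large, even a few inflate hormone transcripts.

First examine a Hoechst-stained aliquot microscopically for large bodies with several nuclei. Then spread the eluate in a dish and use a micropipette to separate these from the small, mononucleated extravillous cells. Recount, and lyse only the small cells. Typical contamination levels are poorly established, so assess all four preparations individually.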